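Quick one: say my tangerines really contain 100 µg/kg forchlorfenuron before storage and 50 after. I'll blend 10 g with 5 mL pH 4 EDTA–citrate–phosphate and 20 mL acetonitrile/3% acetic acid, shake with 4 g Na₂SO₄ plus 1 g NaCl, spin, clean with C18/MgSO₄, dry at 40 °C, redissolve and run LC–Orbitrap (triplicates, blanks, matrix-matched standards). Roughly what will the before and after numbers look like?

This is a QuEChERS-style extraction. Acetonitrile first mixes with the water in the fruit and dissolves the residue, and then the sodium sulfate and sodium chloride force the liquids into two layers. Moderately hydrophobic, neutral compounds go into the acetonitrile, while most sugars stay in the water. Forchlorfenuron, a phenylurea with a log P of roughly 3, strongly favours the organic layer.

Could using plain salts in place of buffered ones shift that partitioning? It would matter if the pH wandered far enough to ionise much of the compound, especially if it differed between fresh and stored fruit. But forchlorfenuron is only a very weak base and is predominantly neutral around pH 3 to 4. Your citrate–phosphate buffer and acetic acid already hold both sets of samples in about that region, so a modest loss of fruit acidity during storage will hardly affect extraction. The plain salts are fine.

Sensitivity is comfortable too. Ten grams at 100 µg/kg contains 1 µg, giving about 50 ng/mL in 20 mL of acetonitrile, and the stored fruit gives about 25 ng/mL before any concentration. Both are easy for an Orbitrap to measure. C18 retains little of this compound from acetonitrile, it will not evaporate at 40 °C, and your matrix-matched standards account for ion suppression.

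So expect numbers close to the truth, probably a little low from ordinary handling losses. As a rough estimate, you should see 85 to 100 µg/kg before storage and 42 to 50 µg/kg afterwards, with triplicates agreeing within about 5 to 10% and blanks showing no meaningful peak. Because both sets lose about the same fraction during preparation, the measured decline should come out near 50%.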